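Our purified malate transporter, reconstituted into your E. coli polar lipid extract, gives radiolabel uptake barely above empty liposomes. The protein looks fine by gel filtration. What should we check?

My first suspect is the driving force, since a healthy transporter accumulates very little without one. If it could be an exchanger, load 10 to 20 mM unlabelled malate and remove the external pool on a desalting column just before the assay. For sodium coupling, try 100 mM KCl inside and 100 mM NaCl outside. For proton coupling, try pH 7.5 inside and 6.0 outside. With high internal potassium and about 1 mM outside, 1 µM valinomycin adds a negative interior. Compare these conditions side by side with matched empty liposomes.

Check your buffers for additives with two or more carboxylates too, since at millimolar levels even a weak binder can outcompete micromolar malate. TCEP has three and can inhibit dicarboxylate uptake despite its bulk, though your protein may tolerate it. Assay with and without any suspect at matched final pH and salt. If you need a reductant, start with β-mercaptoethanol or at most 0.5 mM TCEP.

Next, check incorporation, which gel filtration cannot predict. Float the vesicles through sucrose and run a gel, because aggregates also come down in a simple pelleting test. If little protein floats, try gradual detergent removal from destabilised liposomes at about 1:100 protein to lipid by weight.

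Residual detergent could also make the vesicles leaky. Test retention of trapped carboxyfluorescein, and add fresh Bio-Beads overnight if it escapes. Keep assay washes quick, cold and osmotically matched, and sample from 15 seconds to 10 minutes to catch transient uptake.

If all that passes, revisit the lipid. E. coli polar extract suits many bacterial transporters, often mixed 3:1 with egg PC, but eukaryotic proteins may need more PC or a sterol. Failing that, purify in milder detergent with malate present, and reconstitute a known active transporter alongside.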